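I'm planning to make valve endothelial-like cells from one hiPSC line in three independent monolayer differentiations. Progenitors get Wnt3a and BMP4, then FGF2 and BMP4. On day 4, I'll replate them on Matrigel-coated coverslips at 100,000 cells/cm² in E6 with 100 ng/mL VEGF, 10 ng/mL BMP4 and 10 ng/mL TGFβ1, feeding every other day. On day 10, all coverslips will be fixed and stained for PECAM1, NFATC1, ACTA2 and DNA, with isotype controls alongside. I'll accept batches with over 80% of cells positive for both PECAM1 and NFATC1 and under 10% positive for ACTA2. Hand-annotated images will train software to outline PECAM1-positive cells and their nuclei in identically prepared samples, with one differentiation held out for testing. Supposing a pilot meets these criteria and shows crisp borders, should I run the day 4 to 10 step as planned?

The ingredient I would look at hardest is your TGFβ1. Together with BMP4, it helps give these cells a valve-like identity, but the same signals drive valve endothelium to become mesenchymal. Over six days, that could lower PECAM1, raise ACTA2 and loosen the very junctions your software needs to outline. Your high VEGF dose and dense plating favor an intact endothelial sheet, though the concentrations alone wouldn't tell us how the cells will respond.

Your pilot does tell us. A substantial transition should show up as lost PECAM1, widespread ACTA2 or ragged borders, and you have over 80% double-positive cells, under 10% ACTA2-positive cells and crisp outlines after the full treatment. Some cells might change with longer culture, but you fix everything on day 10. Reducing TGFβ1 now could cost you the phenotype you have, and it would mean repeating the pilot.

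Could the staining be flattering you? Isotype controls address nonspecific antibody binding, and background would hardly trace clean cell junctions. NFATC1 moves between cytoplasm and nucleus, which would make it an unreliable nuclear outline, but you have a DNA stain for that. These markers also fall short of proving that the cells function as valve endothelium, although your aim of outlining PECAM1-positive cells doesn't depend on such proof.

As for the software, images from one differentiation resemble one another, so testing within a batch could exaggerate its accuracy. Holding out a whole differentiation deals with that. One test batch from one line gives only a limited view of how widely the model will work, but you intend to use it on identically prepared samples. A later differentiation could still turn out worse than the pilot, and your acceptance criteria are there to catch it.

So yes, run days 4 to 10 as planned. One pilot can't guarantee that all three batches will pass, but I am reasonably confident in the step, because it has already produced the cells and borders you need on the day you need them.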